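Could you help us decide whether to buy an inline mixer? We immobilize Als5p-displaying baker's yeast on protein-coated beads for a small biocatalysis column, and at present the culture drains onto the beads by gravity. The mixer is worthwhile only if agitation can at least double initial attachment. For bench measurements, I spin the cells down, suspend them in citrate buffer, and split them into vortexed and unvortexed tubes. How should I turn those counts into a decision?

Most people would divide the vortexed count by the unvortexed count and see whether it reaches two. That could wrongly rule out your mixer. Both tubes were pelleted, which together with resuspension can already raise Als5p binding by some 70%. A true gain approaching threefold could then look well short of double. Your denominator must represent unspun culture.

1. Grow at least two cultures in buffered medium, such as synthetic medium with 50 mM MES at pH 5.5, and use it throughout.
2. Prepare triplicates of untouched culture (U), cells spun and resuspended (S), and cells spun, resuspended and vortexed at 2,500 rpm for one minute (V).
3. Pipette 1 mL slowly, add a bead per ten cells, shake at 170 rpm for eight minutes, and count bound cells.
4. Compare V/U with your threshold. S/U shows how much activation your preparation was hiding, which may differ from my rough figure.

If V/U exceeds two, try a borrowed mixer on unspun culture before buying, since its forces will differ. Keep the citrate exchange only if a mock exchange into the culture's own medium matches U.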